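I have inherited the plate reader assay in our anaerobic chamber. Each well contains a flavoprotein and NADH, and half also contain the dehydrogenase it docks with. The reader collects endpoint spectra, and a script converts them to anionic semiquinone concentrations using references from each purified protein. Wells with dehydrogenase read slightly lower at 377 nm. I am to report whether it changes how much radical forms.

My script assumes that a docked radical absorbs like a free one. If docking weakens its absorbance, those wells could hold more radical and still read lower. Extra replicates would only repeat the bias. At a Δε of 6 mM⁻¹ cm⁻¹ and a 0.5 cm liquid depth, losing 0.03 absorbance hides 10 μM.

So I will first make semiquinone, adding dithionite until the 377 nm peak is maximal. Then I will add dehydrogenase at the assay concentration, with no more reductant, and compare the spectrum with the dilution-corrected sum of the components. A prompt drop without dehydrogenase reduction would suggest binding, provided electron paramagnetic resonance (EPR) shows that the radical survives. Timing it will need the stopped flow.

The yields themselves must come from EPR. I will freeze matched endpoints with and without dehydrogenase, plus resting protein, and convert double integrals using known radical standards under identical, nonsaturating conditions.

Evidence for this optical effect is narrow, so our pair may lack it. If mixed and summed spectra match in each relevant redox state, I can keep the script.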